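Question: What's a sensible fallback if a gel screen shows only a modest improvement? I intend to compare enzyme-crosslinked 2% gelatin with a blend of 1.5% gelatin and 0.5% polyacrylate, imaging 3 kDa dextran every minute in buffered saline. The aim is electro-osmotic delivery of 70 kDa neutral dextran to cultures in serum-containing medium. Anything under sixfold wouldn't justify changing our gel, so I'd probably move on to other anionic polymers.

Best answer: Your screen scores materials with something far smaller than the thing they must carry. It's tempting to think that any uncharged molecule just rides along with the water, or that whatever drag it meets cancels when you divide. But each network has its own range of passages, and differences that a small molecule hardly samples can matter greatly to a big one.

In your pair, crosslinked gelatin probably acts as a sieve, and the blend may have wider, straighter routes. A modest score at 3 kDa could send you shopping for polymers when you already have a suitable one.

Being only 2% polymer doesn't make a gel indifferent to tracer size, and the anionic additive can flip the trend. Be prepared for 70 kDa dextran to move half as fast as 3 kDa in gelatin and half again as fast in the blend, tripling the improvement. This hasn't held in every lab, so make it your next experiment.

Run 3, 10 and 70 kDa in both gels, at least in triplicate, in your culture medium, since serum can lower mobility too. Subtract field-off velocity and normalise to each gel's field. Try new polymers only if the 70 kDa ratio stays below six.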